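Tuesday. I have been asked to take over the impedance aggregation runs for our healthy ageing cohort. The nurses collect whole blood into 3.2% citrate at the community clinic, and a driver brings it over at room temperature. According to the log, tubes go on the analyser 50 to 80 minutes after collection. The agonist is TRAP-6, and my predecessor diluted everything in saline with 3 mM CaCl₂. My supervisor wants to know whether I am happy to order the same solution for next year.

Citrated blood responds to a calcium diluent differently depending on how long it has been out of the arm. At around five minutes, the TRAP response with calcium falls short of its rested value by about three tenths, while plain saline already delivers its full response and seems to win. The evidence for that reversal is modest, but if we tested beside the donor I would try both on split samples and expect to choose saline.

Do any of our tubes get tested that early? The shortest delay in the log is 50 minutes and the longest is 80. All of them sit comfortably inside the 30–120 minute window, where calcium does what I would expect and increases aggregation. I have no reason to change anything or to set up an extra comparison.

I will reorder 154 mM NaCl with 3 mM CaCl₂. Each cell will still get 300 µL of warm diluent and 300 µL of blood, three minutes at 37 °C, and then 20 µL of 1 mM TRAP-6. I will report the six-minute area and keep logging the times.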